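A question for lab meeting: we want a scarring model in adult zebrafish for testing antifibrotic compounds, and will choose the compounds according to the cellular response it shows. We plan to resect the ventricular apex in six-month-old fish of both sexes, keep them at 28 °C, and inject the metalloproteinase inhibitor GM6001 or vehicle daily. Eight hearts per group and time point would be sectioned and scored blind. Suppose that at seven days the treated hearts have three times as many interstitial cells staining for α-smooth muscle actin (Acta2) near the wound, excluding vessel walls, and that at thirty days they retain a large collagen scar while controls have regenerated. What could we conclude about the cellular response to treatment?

Treated hearts have three times as many Acta2-positive cells at seven days and a persistent collagen scar at thirty. The familiar interpretation is that GM6001 expands myofibroblasts, which build the scar, so compounds against fibroblast activation would be the logical purchase.

Excluding vessel walls largely removes vascular smooth muscle from the count. Blind scoring and eight hearts per group make so large a difference credible, while vehicle injections control for handling. Age, sex and temperature are unlikely explanations when shared with controls that regenerate.

If those compounds turned out to target the wrong cells despite accurate counting, the weak link would probably be the marker. In injured zebrafish hearts, cardiomyocytes near the wound dedifferentiate and can re-express embryonic genes, including smooth muscle actin. They also loosen their contacts and dismantle sarcomeres, so they could look interstitial in a section. Conversely, collagen-producing fibroblasts need not express much Acta2.

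This ambiguity matters at precisely this place and time. Dedifferentiation is prominent at the border around seven days, and cardiomyocyte entry into the wound depends on matrix remodelling. Inhibiting metalloproteinases could leave immature muscle cells accumulating there. The later scar does not settle their identity, because reduced collagen breakdown and failed muscle replacement could preserve it without any additional myofibroblasts. Both observations therefore fit a response that calls for quite different compounds.

My reading is that treatment increases Acta2-positive cells of unresolved identity and impairs regeneration, with persistent scarring. It does not establish myofibroblast expansion or show that these cells made the collagen. Before choosing compounds, I would examine the seven-day sections for Acta2 together with a cardiomyocyte nuclear marker, such as Nkx2.5, and for col1a1a transcripts in the same cells. Only an excess of collagen-expressing nonmuscle cells would justify the myofibroblast label. I am confident that the present staining cannot decide this, and regard stalled cardiomyocytes as a substantial risk that remains unproven.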